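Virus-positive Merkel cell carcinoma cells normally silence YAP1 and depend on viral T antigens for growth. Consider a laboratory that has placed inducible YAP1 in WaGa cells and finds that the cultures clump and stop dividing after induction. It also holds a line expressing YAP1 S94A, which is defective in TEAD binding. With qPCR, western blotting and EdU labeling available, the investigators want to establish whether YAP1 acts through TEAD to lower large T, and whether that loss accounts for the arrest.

The choice of reference matters most. S94A can raise T antigen RNA and protein, for unknown reasons, whereas wild-type YAP1 roughly halves the transcripts. Using the mutant as the baseline counts its increase as extra repression. Both constructs must therefore be measured against a neutral induced control.

1. Make an inducible GFP line in the same vector, and grow every line with and without inducer. Choose replicate numbers from pilot variance, because qPCR can miss a twofold decrease.

2. Harvest RNA near day 3, before viability declines. Measure protein, viability and EdU incorporation near day 6, dissociating the clumps enzymatically.

3. Verify that only wild-type induces the TEAD target CCN1. A mutant that leaves CCN1 and growth unchanged may still alter T antigen.

4. Calculate L = log2(induced/uninduced) for each line. Report W = L(wild-type) − L(GFP) and M = L(S94A) − L(GFP), each with a two-sided test, and check that RNA and protein agree.

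5. Read the signs. Negative W with zero or positive M supports TEAD-dependent repression, and positive M also reveals an activity of the mutant. Similar shifts in both suggest TEAD independence or overexpression stress.

6. If the work extends to RNA-Seq, compare each construct with GFP, using thresholds such as a twofold change and adjusted P ≤ 0.05. Exclude a wild-type hit only when the mutant moves it the same way.

7. Restore large T from a constitutive promoter, with an RB1-binding-defective version as a control, and confirm by blotting that levels hold. Expect partial rescue of growth that requires RB1 binding, while clumping persists.

TEAD dependence does not prove direct repression, and the viral control region has no consensus TEAD motif. The mutant's effect on large T is documented mainly in one cell line, so its size must be measured in each new one.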